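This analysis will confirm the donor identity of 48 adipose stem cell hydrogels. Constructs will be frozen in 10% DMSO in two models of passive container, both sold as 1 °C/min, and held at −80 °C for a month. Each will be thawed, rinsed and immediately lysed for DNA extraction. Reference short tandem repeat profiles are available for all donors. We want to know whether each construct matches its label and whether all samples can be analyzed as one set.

All samples will be analyzed together, with both containers used as supplied. Container choice deserves attention when thawed constructs must live and function in culture. Identically rated models can differ about threefold in cooling time, and similar viability after one day can conceal poorer secretion and later survival. Here the cells are lysed on thawing, and their genotype does not depend on how they would have recovered. Temperature logging and follow-up culture are therefore unnecessary.

DNA will be extracted, quantified and diluted to the input specified for the profiling kit. Each amplification run will include the usual extraction blank, negative control and positive control, and alleles will be called against the kit's ladder.

Each profile will be compared with every donor reference using the laboratory's standard matching criteria. Weak or incomplete profiles will be amplified again, and those with extra alleles will be reviewed as possible mixtures. A single table will report each construct as matching, mismatched, mixed or unresolved, regardless of the container used.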